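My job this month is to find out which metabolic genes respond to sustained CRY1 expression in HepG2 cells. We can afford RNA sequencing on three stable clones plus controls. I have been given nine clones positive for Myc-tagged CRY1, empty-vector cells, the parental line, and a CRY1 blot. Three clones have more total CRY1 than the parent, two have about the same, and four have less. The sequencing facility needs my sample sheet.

A gene list built from the three darkest lanes could miss the response I want, because those may not be the clones with the most CRY1 activity. CRY1 represses its own gene and its PER stabilizers. A working clone can have tenfold more CRY1 mRNA and still less protein than the parent. All nine therefore stay in, provided the tagged protein is full length.

First I need DBP qPCR on replicate, identically grown cultures. I will calculate 2^(−ΔΔCt) against both controls and avoid GAPDH as a reference, since CRY can repress glycolysis. I will also quantify the tagged and endogenous bands separately, looking for weaker endogenous CRY1, lower PER1 and PER2, and higher BMAL1. For the four low clones, I will check CRY1 mRNA for silencing and ask whether the tag masks the epitope.

The sample sheet gets three independent clones that fit this pattern and repress DBP most reproducibly beyond control variation. Evidence for the protein drop is thin, so low abundance earns no preference either. I will label the comparison "increased CRY1 activity."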